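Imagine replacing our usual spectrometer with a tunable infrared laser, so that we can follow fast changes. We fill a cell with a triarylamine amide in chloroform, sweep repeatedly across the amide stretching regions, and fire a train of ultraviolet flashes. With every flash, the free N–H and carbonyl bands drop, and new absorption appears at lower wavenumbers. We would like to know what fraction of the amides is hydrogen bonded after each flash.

Those flashes also create radical cations. A small percentage can alter several times as many molecules spectroscopically, apparently by mixed-valence association. So calculate one minus the ratio of the free N–H area to its fully dissociated neutral value, and call that an upper limit. Subtracting the radicals won't make it exact.

Red shifts prove little, because oxidised species absorb around 3200 and 1566 cm⁻¹. Those assignments are provisional, so check them against EPR kinetics. To claim assembly, you need the 3290 and 1655 cm⁻¹ bands to outgrow an unflashed control, and scattering must agree.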